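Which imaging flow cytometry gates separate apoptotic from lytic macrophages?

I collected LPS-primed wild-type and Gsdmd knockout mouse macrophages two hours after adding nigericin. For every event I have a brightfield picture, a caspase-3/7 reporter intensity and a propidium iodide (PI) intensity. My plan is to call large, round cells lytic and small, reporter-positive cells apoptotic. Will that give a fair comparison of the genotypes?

Best answer: Change the stimulus to 5 mM ATP before gating on size. Nigericin can inflate knockouts whose apoptotic caspases are running, probably osmotically, pushing them into your lytic gate. Reporter intensity won't rescue them, because pyroptotic cells light up too.

Since you cannot revisit individual cells, sample a time course. Reporter positivity rising roughly an hour before PI, together with shrinkage, supports apoptosis. In wild type, the two should climb together. Add an NLRP3-inhibited ATP sample to account for ATP's own blebbing. Labs disagree about the swelling, so test both stimuli yourself.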